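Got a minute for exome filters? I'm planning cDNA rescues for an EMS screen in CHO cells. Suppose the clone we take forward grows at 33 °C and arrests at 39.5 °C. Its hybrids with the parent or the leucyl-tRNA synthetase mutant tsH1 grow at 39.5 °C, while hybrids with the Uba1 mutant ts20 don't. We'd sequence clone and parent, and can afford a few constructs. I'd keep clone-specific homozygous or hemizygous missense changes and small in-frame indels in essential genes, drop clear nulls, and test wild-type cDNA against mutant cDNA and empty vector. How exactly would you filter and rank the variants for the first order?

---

The hybrids narrow this down before any sequencing. Growth with the parent says the defect is recessive, and growth with tsH1 shows that the clone can complement another temperature-sensitive line. Failure with ts20 therefore points to Uba1. A general fusion problem or dominant inhibition would be hard to reconcile with the two successful crosses.

Would your filter keep the causal allele? Most likely, since a missense change that destabilises the enzyme is the obvious candidate, and Uba1 is X-linked and plausibly present as one functional copy. However, CHO chromosomes are rearranged, and a silent or disrupted second copy could make the causal change look heterozygous. Dropping true nulls is reasonable for a sole copy of an essential gene, but an annotated stop near either end, or a splice change, can leave some working protein. Reading everything at one locus costs almost nothing.

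Then there is the construct itself. A strong promoter raises dosage, and enough of a partly active E1 may support growth at 39.5 °C. Rescue by both cDNAs would therefore not clear the variant.

I'd subtract the parent, apply ordinary quality filters and put Uba1 first, inspecting that locus without the zygosity or consequence exclusions. Within it, rank conserved missense changes carried by nearly all reads highest, using the EMS preference for G:C to A:T transitions as a tiebreaker, followed by in-frame indels and the remaining changes. Keep your existing filter for a reserve list elsewhere. I'm confident enough to spend the first order entirely on full-length wild-type hamster Uba1 and its matching mutant, tested against empty vector at modest, comparable expression.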